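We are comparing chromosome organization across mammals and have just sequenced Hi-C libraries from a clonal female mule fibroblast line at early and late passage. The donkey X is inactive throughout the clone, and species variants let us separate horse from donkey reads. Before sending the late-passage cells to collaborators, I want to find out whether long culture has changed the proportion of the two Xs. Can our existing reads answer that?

They can give an estimate, provided you first throw out contacts within chromosomes. Those contacts can inflate the inactive X and suggest surplus donkey copies. The inflation can vary between related cultures if folding differs, so a late/early ratio is not a dependable fix.

Treat each passage separately. Select nonduplicate pairs between nonhomologous chromosomes, with both mapping qualities at least 30, which also removes horse X–donkey X pairs. Because the two karyotypes differ, exclude pairs that would lie on one chromosome in either species. Identify each end's species from its own sequence.

Next, compare donkey and horse counts across corresponding autosomal regions and discard clear outliers. Divide the donkey/horse ratio for the X by the pooled donkey/horse ratio for the remaining autosomes. A value indistinguishable from 1, given the autosomal scatter, supports balance. Movement toward 2 suggests donkey X gain, whereas a fall suggests its loss or horse X gain.

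The approach has only been checked in a little mouse material, so verify it with genomic DNA and karyotype the cells before shipping.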